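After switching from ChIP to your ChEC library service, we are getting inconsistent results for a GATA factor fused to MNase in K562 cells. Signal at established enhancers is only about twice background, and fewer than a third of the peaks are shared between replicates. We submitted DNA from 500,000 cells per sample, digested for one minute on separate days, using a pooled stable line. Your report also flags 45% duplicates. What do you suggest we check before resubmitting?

Check digestion first, as one minute may be too short in K562 cells. Too little released DNA would explain the weak signal, duplicates and poor overlap together. Try 1, 5, 15 and 30 minutes in 2 mM calcium at a fixed temperature, with a no-calcium control, and choose by qPCR at known enhancers against a negative region.

Next, check permeabilisation with trypan blue, titrating digitonin from about 0.01 to 0.05% until over 90% of cells stain. Then blot and immunostain for the fusion, since pools can silence or express unevenly. If yours does, use clones with near-endogenous levels.

Resubmit replicates processed together from one to two million cells each, with a free MNase control and short fragments retained. If enrichment stays low, try CUT&RUN before paying for more ChEC libraries.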